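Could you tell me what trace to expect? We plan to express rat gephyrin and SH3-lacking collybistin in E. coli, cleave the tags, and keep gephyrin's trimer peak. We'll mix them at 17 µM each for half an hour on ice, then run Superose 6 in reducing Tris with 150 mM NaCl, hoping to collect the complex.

You are taking one purified form of a protein away from its usual company. Neighbours often add contacts or hold a binding surface in shape, so without them real partners can look indifferent. In yeast binding tests, for instance, trimming off a protein's membrane anchor can erase an interaction, possibly because the anchor positions the partners.

Your trimers have neither larger gephyrin assemblies nor lipid around them, and probably can't pair their E domains as assembly requires. Expect two separate peaks, near an apparent 315 and 60 kDa, which you could mistake for proof of no binding.

Deleting SH3 isn't enough to give a complex that survives the column. You need gephyrin's higher oligomers or brain lipids, and both together work best. Save the fraction near 1.2 MDa as its own pool. Test each pool with and without about 17 µM Folch fraction I, from a stock in 1% dodecyl maltoside, adding 0.01% detergent to the running buffer for lipid samples. Run each protein alone with those micelles too, and look for the complex in the void, apparently above 5 MDa.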